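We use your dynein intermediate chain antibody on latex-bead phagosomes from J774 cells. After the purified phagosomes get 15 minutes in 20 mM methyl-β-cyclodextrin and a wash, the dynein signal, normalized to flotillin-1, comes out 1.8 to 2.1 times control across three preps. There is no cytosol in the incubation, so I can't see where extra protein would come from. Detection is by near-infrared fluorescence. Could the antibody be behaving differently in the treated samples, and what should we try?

My best bet is that flotillin-1 is falling while dynein stays put. Extracting cholesterol from purified late phagosomes can strip flotillin and Rab7 yet leave dynein bound, even though Rab7 recruited it, so Rab7 is no safer as a reference. This may not hold in every system, so check it in your preps. Losing half the flotillin with dynein unchanged would give exactly your twofold increase. The antibody is unlikely to be responsible, because SDS denaturation should erase any treatment effect on epitope accessibility.

Start with the scans you already have, and compare the raw dynein and flotillin intensities separately. Then repeat with one prep split into mock and treated halves, matching bead numbers after the final wash by OD600 or counting. Normalize to beads, with LAMP1 as a check on membrane recovery. Total protein staining is useful too, although cyclodextrin may lower that as well. Save the treatment supernatant and wash, clear them of beads, precipitate with TCA and blot them beside the pellets and an untreated input. Unchanged dynein and less flotillin per bead, with the missing portion in the supernatant, would settle it.

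If dynein per bead really is higher than in the mock, the next possibility is better retention. Dynein may dissociate from control phagosomes during incubation and washing, so treated ones could end up with more without gaining any. In that case, the mock will fall below the input and its supernatant will contain more dynein. A treated signal above the input would instead suggest a bead counting error, often from clumping, or a blotting problem.

To check the measurement, run a twofold dilution series of each sample and confirm that both bands respond linearly. Near-infrared detection has a wide range, but a weak flotillin band is still sensitive to background subtraction. If doubt about the antibody remains, probe for dynein heavy chain, which should track the intermediate chain.

For the biology, try 0, 5, 10 and 20 mM cyclodextrin, with cholesterol-loaded cyclodextrin as a specificity control. Bear in mind that removing cholesterol can disperse dynein clusters and impair transport without changing the amount bound, which a blot would miss. To check, immunostain for dynein and trace the intensity around each phagosome. The same mean with less variation along the trace suggests dispersal.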